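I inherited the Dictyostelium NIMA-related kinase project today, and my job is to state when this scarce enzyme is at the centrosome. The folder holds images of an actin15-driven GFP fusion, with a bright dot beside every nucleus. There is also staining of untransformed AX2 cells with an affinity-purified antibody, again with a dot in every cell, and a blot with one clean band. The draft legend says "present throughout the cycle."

That actin15 promoter is strong enough to make a passing kinase look resident. I can't lean on the antibody, since its band might conceal a permanent coiled-coil protein. That is only a suspicion, testable in depleted cells, but these results could match for unrelated wrong reasons.

I'll leave timing open, put mNeonGreen on the endogenous gene, check the line's health, and film it with red tubulin every 15 seconds through division. If I can barely see it, I'll double the tag and keep the native promoter. Those movies will decide the legend.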